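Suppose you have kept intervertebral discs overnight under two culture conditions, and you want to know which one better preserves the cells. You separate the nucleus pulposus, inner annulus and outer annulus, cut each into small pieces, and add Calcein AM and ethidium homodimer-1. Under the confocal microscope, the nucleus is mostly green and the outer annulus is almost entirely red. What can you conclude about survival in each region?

These counts depend on two dyes that do not work equally well in dense tissue. Even in small pieces of outer annulus, Calcein AM can miss living cells, probably through poor penetration, while ethidium still labels dead ones. Healthy tissue then scores a few percent viable when it should score around ninety. The nucleus is less affected, so you seem to have discovered regional death.

So loosen the matrix first. Give 3–5 mm pieces an hour at 37°C in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM. Then stain, image immediately and calculate 100 × green/(green + red).

Would a dead control have warned you? No, because it looks red whether calcein gets in or not. You also need a freshly dissected live control for every region. Expect above roughly 85% there, and near zero in killed tissue. If fresh annulus reads low, fix the staining before comparing conditions.

The evidence is limited to fresh or briefly cultured bovine discs, so recheck both controls for anything else.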